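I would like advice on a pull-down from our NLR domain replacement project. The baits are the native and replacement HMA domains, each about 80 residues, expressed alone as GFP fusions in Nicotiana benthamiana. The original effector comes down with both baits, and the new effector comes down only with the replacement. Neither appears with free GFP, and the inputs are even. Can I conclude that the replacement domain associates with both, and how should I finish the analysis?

Yes, that is the appropriate reading. A persistent band from the original effector becomes ambiguous when the bait is a full-length chimeric NLR, because the retained parts of the receptor can hold the effector independently of the swapped domain. Your baits contain only the HMA domain and GFP. There are no retained receptor regions to explain the band, and removing the domain would simply give you the free GFP control you already have.

Carry on with ordinary validation.

1. Repeat the experiment with independent infiltrations. Process both domains and free GFP against both effectors together, using identical extraction and washing conditions.
2. Blot inputs and eluates for bait and prey. Confirm that the fusions are intact and similarly captured, so that an empty lane cannot be blamed on missing protein.
3. Include a stable prey protein known not to bind the replacement domain in vitro. This checks whether the domain is generally sticky. Verify any interface mutant before using it, since a broad interface can tolerate several substitutions.
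4. Purify the domains and effectors, and test them by analytical gel filtration or calorimetry. Leaf extracts contain possible bridging proteins, so this is how you establish direct binding. Use calorimetry if you need affinities, as band intensity is only a rough guide.
5. If the pattern repeats and the negative controls stay clear, report that the replacement domain associates with both effectors in leaves. Treat its association with the original effector as a property of that domain when deciding whether it suits your project.

Keep the claim at the level you measured. Whether either association produces an immune response is a later question for the assembled receptor, tested for cell death with its helper NLR and with controls omitting effector or helper. Your present conclusion about the isolated domain needs no additional receptor construct.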